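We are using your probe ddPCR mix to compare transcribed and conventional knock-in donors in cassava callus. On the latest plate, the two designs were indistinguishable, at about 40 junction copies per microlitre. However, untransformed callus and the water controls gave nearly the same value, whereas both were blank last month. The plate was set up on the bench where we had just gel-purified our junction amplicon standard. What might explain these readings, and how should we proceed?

The most likely cause is carryover of your junction amplicon from the gel purification. Similar readings in every well suggest that it entered a shared reagent or the master mix. At roughly 800 copies per 20 µL reaction, it could hide any real difference between the donors, so please repeat the comparison rather than subtracting the background.

First, look at the droplet plots. A distinct positive cluster in the water wells at the standard's amplitude supports contamination. If the threshold instead cuts through the negative cloud or low-level rain, correct it and check for probe degradation.

Discard the opened water and working aliquots of mix, primers and probe. Clean the bench, racks and pipette exteriors with fresh 10% bleach for 10 to 15 minutes, then rinse with water, since ethanol does not destroy DNA. Set up in a separate area with clean pipettes, filter tips and fresh reagents, and run eight water controls plus untransformed DNA.

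If all are blank, rerun your samples. If only the callus control is positive, re-extract any DNA opened at that bench. If water remains positive, replace the primer and probe stocks, then consider an assay for the other junction.

In future, keep the concentrated standard in the post-PCR area and add a diluted aliquot last. UNG will only help against amplicons made with dUTP.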